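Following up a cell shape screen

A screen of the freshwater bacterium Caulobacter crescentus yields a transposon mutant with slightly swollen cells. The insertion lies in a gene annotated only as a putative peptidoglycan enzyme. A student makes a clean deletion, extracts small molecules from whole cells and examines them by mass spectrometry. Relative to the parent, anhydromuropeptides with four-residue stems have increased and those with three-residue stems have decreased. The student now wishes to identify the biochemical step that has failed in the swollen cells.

Two different failures fit this profile. The cell may have lost the cytoplasmic L,D-carboxypeptidase that shortens recycled stems. Alternatively, it may have lost a periplasmic L,D-transpeptidase, leaving a wall that has few tripeptides to shed. Whole-cell extracts combine the compartments, and turnover fragments mirror their source, so assuming that the rising peak is the enzyme's substrate favors the first explanation without testing it. Complementation would rescue either defect.

Run the following comparisons against the parent, giving priority to the first three.

1. Quantify UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide. Plentiful tetrapeptide precursor with depleted pentapeptide precursor indicates failed trimming, because Mpl is attaching unshortened peptides to UDP-MurNAc. A transpeptidase defect should cause no such buildup.

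2. Isolate sacculi, digest them with muramidase and profile the products. Depletion of tripeptide stems, glycine-exchanged stems and 3-3 bridges implicates a transpeptidase. Dim side walls after fluorescent D-amino acid labeling support this. With a carboxypeptidase defect, expect preserved labeling and possibly more 3-3 bridges in a less cross-linked wall. Express overall cross-linking as mol% dimers + 2 × mol% trimers + 3 × mol% tetramers.

3. Remove the muropeptide importer AmpG from each strain, then sample pellets and spent medium. An enzyme inside the cytoplasm should lose its influence on anhydro-tetrapeptide, and the pentapeptide precursor should again exceed any remaining tetrapeptide precursor. Continued influence on the fragments suggests an enzyme acting before uptake.

4. Look for a predicted signal peptide and image a full-length, functional fluorescent fusion. In parallel with a known carboxypeptidase, test whether purified protein shortens disaccharide-tetrapeptide to tripeptide while ignoring pentapeptide.

The expected patterns come from a different species with only one L,D-transpeptidase, so treat them as qualitative. Overlapping transpeptidases, periplasmic carboxypeptidases or a more selective Mpl could obscure them, which makes agreement among the tests important. The original extract establishes only an altered balance of tetrapeptide and tripeptide turnover products.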